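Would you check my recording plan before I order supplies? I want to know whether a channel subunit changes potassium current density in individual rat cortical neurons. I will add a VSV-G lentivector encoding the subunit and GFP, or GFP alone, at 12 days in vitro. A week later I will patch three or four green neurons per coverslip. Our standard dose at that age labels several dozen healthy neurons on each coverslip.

Late transduction becomes a problem when an experiment needs a large share of the neurons to express the construct, as with a whole-well lysate. In that setting, adding hyaluronidase at 10–30 U/mL with the vector raises the share in rat cortical cultures. You, however, will choose three or four cells from several dozen, and unlabelled neurons never enter your average. More labelling would buy you nothing, and the enzyme's effect on neuronal physiology is unsettled.

Your ordinary procedure is the right one.

1. Assign sister coverslips from each preparation to the subunit vector or the GFP control, so that differences between dissections affect both groups equally.
2. On day 12, apply your standard dose, matching the functional titres of the two vectors. Feed both groups on the same schedule.
3. On day 19, confirm that the cultures look healthy and contain the usual supply of green neurons. Have a colleague code the coverslips.
4. Choose cells by a fixed rule for neuronal shape and fluorescence, so that you do not favour the brightest cells in one group.
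5. Record with identical solutions, temperature and voltage steps, alternating between groups through the day. Set limits for series resistance and leak in advance.
6. Subtract leak and divide each cell's current by its capacitance to obtain current density. Note its coverslip and preparation.
7. Repeat with independent preparations, and compare groups using preparation means or a model that accounts for cells sharing a coverslip and preparation.

If you need greater precision, put the effort into additional preparations, since labelled cells are already in surplus. Order your usual supplies and go ahead with vector alone.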